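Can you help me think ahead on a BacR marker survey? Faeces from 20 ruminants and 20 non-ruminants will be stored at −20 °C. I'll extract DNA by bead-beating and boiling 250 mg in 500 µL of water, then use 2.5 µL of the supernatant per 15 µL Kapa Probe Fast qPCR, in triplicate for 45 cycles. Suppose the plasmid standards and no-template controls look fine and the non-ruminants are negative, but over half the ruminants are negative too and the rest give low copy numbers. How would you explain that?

Your marker starts out abundant in most ruminant faeces, roughly 10^8 to 10^9 copies per gram. Freezing should preserve most of it, and bead-beating and boiling open Bacteroidetes readily. Some DNA will be degraded or stay with the pellet, but each reaction receives the extract of about 1 mg of faeces, or roughly 10^5 to 10^6 copies. Even 99% loss would leave an easy positive, so recovery alone is an unlikely explanation.

That supernatant also carries humic substances, plant polyphenols, bile salts and polysaccharides. Nothing in your method removes them, and this concentrated extract makes up a sixth of the reaction. That is ample to block the polymerase and quench fluorescence. Your clean plasmid standards never meet these substances, so they would still look fine.

I would read the pattern as PCR inhibition causing false negatives and underestimates. The non-ruminant negatives would be unreliable too, so they wouldn't demonstrate specificity. Before the survey, test a few extracts neat, at 1:10 and at 1:100, with a known plasmid spike. A delayed spike and higher dilution-corrected counts would confirm inhibition. Then use a validated dilution or an inhibitor-removing faecal kit for both groups, with an internal amplification control.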